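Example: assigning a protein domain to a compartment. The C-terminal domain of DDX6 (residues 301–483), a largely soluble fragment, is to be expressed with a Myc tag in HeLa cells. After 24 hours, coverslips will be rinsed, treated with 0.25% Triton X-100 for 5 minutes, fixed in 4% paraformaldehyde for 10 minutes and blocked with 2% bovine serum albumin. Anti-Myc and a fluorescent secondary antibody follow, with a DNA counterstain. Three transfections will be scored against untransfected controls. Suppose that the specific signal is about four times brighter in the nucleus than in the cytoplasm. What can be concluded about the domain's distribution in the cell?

I'll follow the fragment from the living cell to the image. It is about 21 kDa plus a small tag, so it can diffuse through nuclear pores, and I would expect some in both compartments even without a targeting signal. The rinse should leave that unchanged.

Then comes five minutes in 0.25% Triton, before anything has been fixed. This dissolves the plasma membrane and lets soluble proteins escape into liquid that is discarded. For a small, largely soluble fragment, that is ample time to lose most of the cytoplasmic pool and much of the free nucleoplasmic pool. What remains is whatever is bound or trapped, for example on chromatin or nucleolar RNA. If the two compartments started equally bright, retaining 20% in the nucleus and 5% in the cytoplasm would give exactly the fourfold ratio. Those figures are only illustrative, but losses on that scale are entirely plausible.

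Could paraformaldehyde itself move the protein? Fixation can distort distributions somewhat, but creating a fourfold difference would take a large, directional shift, which is unlikely. Here it also arrives after most of the mobile protein has gone. The antibodies then faithfully report the residue. Untransfected controls establish that the signal is specific, and repeated transfections reproduce the same extraction, so neither reveals the loss.

I can conclude only that the detergent-resistant portion of the fragment is mainly nuclear. I cannot conclude that the domain is enriched in the nucleus of intact cells, where it may well be spread across both compartments. I would repeat the staining with fixation first and Triton afterwards, imaging both orders at identical settings, and I would expect much more total signal and a lower nuclear to cytoplasmic ratio. Live imaging of a fluorescent fusion alongside the free fluorescent protein would then help show whether any enrichment remains.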